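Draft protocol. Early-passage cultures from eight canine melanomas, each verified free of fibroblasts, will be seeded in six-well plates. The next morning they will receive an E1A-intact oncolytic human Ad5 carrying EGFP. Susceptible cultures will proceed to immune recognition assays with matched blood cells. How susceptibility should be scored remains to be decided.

Comments. Stromal overgrowth, the standard concern with fresh cultures, has already been excluded. The open issue is a pass mark that could demand more than the later experiment needs, failing candidates that begin a process without finishing it. Yeast geneticists can similarly overlook an efficient nuclease by scoring death, since cells cut near an expendable chromosome end repair it and grow on.

Scoring glow or lysis here could mistake a halted infection for none, and exclude usable cultures. Mouse tumour cells lacking EGFP, hexon and killing can still express E1A, raise MHC I and CD80, and respond in vivo. Dog cells may or may not behave alike, so check directly.

1. Infect at 0, 10, 100 and 1,000 PFU per cell, beside permissive human cells.
2. Blot for E1A at 24 and 48 hours, including an immediately washed sample.
3. Advance every culture with new E1A, regardless of fluorescence.
4. Exclude a culture only if the top dose gives no E1A and the human control works.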